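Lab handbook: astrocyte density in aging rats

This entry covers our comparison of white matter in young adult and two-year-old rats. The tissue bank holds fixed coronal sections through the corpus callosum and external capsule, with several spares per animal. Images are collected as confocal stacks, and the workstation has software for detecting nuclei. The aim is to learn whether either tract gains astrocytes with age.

Most people would first try S100B, because its filled nuclei are easy to count. However, it can miss roughly a third of astrocytes in the mouse lateral corpus callosum while performing well at the demyelinating midline. Those proportions may not apply to rats, so test your own tissue.

1. Fix separate midline, lateral callosal and capsular sampling positions, because coverage can vary within a tract.
2. Co-stain spares from both ages for S100B, GFAP, SOX10 and DAPI. Discard SOX10-positive cells, which are oligodendroglia.
3. Tally GFAP-only (G), S100B-only (S) and double-positive (B) cells. S100B coverage is (S+B)/(G+S+B), and GFAP coverage is (G+B)/(G+S+B). Both are ceilings, since double-negative astrocytes go unseen.
4. At each site, choose the marker with high, similar coverage at both ages. This step matters most, because changing expression can imitate changing cell number. If neither qualifies, validate ALDH1L1.
5. For GFAP, which spares nuclei, score a perinuclear shell and require a connected soma or emerging processes to reject passing fibers. Verify against blinded manual counts.
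6. Report marker-positive density. Claiming more astrocytes overall requires an independent marker, because GFAP rises with reactivity.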